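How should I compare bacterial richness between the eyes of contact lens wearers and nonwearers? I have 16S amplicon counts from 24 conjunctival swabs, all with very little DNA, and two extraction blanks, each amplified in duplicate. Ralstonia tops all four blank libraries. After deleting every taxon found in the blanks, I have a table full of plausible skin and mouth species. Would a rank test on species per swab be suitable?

Best answer: Rebuild the species lists first, because your test could end up comparing reagent backgrounds. Most reagent contaminants supply about one template copy per PCR or fewer. Chance puts them in swab reactions while sparing the blanks, and many are skin or mouth species.

Your blanks agree on a dominant contaminant across separate PCRs, which gives you a reference. Return to the original counts and drop clusters under about 50 reads. List each blank's five leading contaminants. Within each swab, call the abundance of the most plentiful of these C.

Accept taxa above C. Mark those between 0.2 × C and C as likely only if every blank lacks them. Omit everything lower. The 0.2 is a starting value, which you can check with a diluted, staggered mock community.

If a swab lacks the dominant contaminants, accept its taxa only if qPCR shows substantial load. Otherwise, repeat its PCR and keep reproducible taxa unexplained by controls.

Then compare richness with and without the likely taxa. You are counting species distinguishable from background, so differences in load can still affect the comparison.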